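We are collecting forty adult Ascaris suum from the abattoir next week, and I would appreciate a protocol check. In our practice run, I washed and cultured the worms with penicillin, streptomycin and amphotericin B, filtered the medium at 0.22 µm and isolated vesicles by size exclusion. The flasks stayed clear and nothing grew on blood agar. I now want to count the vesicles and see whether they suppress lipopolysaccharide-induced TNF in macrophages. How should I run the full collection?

Make two changes: include ciprofloxacin from the first wash onward, and test every harvest for mycoplasma.

Gut worms can carry these bacteria through your present regimen. They have no wall for penicillin to attack, often tolerate streptomycin, and rarely cloud medium or grow on routine agar. Endotoxin assays miss them because they lack lipopolysaccharide. They can also pass your filter and elute with vesicles, adding particles and stimulating macrophages through TLR2.

1. Prepare 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Wash the worms at 37 °C four times for 15 minutes, then three times for one hour, using fresh solution each time.
2. Transfer them to serum-free RPMI containing all four drugs at half strength, which gives 5 µg/mL ciprofloxacin. Renew the medium and drugs daily. Do not assume gentamicin is a substitute.
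3. Check each day's harvest by mycoplasma PCR or an enzymatic luminescence kit, and plate it too. Pool only harvests that pass both. Your practice batch has unknown status until you test retained medium by PCR.
4. Finish by about day three, before motility falls or necrosis appears. Confirm that different days give similar vesicle activity before pooling routinely.
5. Keep your size exclusion column, since the separation method matters relatively little. Report counts as particles, because roughly half may be something other than vesicles.
6. Measure endotoxin in the final stock. Multiply its concentration by the fraction of well volume added to obtain each well's exposure.
7. Include vesicle-only wells, vesicle-depleted fractions and identically processed worm-free medium as controls.

The evidence for these doses is narrow, and neither the size of the mycoplasma bias nor the drugs' effects on vesicles are established. You can check locally by comparing mycoplasma status, motility and vesicle activity with and without ciprofloxacin.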